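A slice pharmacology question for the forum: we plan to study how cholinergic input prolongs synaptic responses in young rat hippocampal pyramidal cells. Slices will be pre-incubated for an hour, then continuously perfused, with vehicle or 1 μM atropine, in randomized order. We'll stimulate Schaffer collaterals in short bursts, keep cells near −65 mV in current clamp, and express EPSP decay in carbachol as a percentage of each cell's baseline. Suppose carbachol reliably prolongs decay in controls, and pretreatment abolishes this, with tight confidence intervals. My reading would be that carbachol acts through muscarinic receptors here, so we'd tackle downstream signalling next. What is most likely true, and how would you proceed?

An hour of pre-incubation followed by continuous perfusion should let atropine equilibrate through the slice and stay there when carbachol arrives. At 1 μM it is far above its affinity for muscarinic receptors. Carbachol also activates nicotinic receptors, and atropine can inhibit some of those, but substantial block generally takes higher concentrations. Complete loss of a purely nicotinic effect would be surprising.

Atropine is already present during baseline, so I should consider what normalization might conceal. If it had prolonged the EPSP to a ceiling by itself, carbachol would appear ineffective without having been antagonized. However, blocking ambient acetylcholine should, if anything, leave more potassium conductance open and shorten the decay. Relief of presynaptic inhibition could enlarge the response somewhat, but I see little reason to expect that to saturate its duration. Your raw baseline values will show this anyway.

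Then there is the recording itself. Carbachol depolarizes pyramidal cells, which could alter decay through voltage-dependent conductances, but holding near −65 mV largely removes that at the soma. Any remaining dendritic depolarization, altered inhibition or change in glutamate release during the burst bears on where the receptors act, and would still fit a muscarinic effect. Drift over time should appear in both groups, and randomizing the order protects against slice age. Tight intervals also mean that the missing effect under atropine is unlikely to be a mere lack of power.

None of these alternatives holds up well against your design. Carbachol very probably prolongs the decay through muscarinic receptors, and I would move on to downstream signalling as you propose.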